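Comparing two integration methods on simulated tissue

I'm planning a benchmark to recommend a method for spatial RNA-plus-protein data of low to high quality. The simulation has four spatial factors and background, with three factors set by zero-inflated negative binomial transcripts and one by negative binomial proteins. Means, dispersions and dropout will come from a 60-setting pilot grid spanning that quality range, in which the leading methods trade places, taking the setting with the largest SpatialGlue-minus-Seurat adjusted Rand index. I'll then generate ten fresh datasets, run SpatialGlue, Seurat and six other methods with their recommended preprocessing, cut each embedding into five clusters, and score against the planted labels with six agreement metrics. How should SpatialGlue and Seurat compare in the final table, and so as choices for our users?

The key step is how the simulation parameters are chosen. Any single setting might happen to suit one method, but here the setting is selected for giving SpatialGlue its largest advantage over Seurat among sixty candidates. The pilot already shows that the leading methods trade places, so the dependence on parameters is large enough to change the ranking.

Generating ten fresh datasets helps with only part of this. It removes the lucky noise in the winning pilot run, so the gap will probably shrink somewhat. It preserves the means, dispersions and dropout that favoured SpatialGlue, perhaps because noisy counts in coherent domains reward spatial smoothing. The ten datasets therefore measure a best case more precisely. The six metrics add little protection, since they score the same partitions and tend to move with the adjusted Rand index used for selection. Five clusters, by contrast, is a fair choice, matching four factors plus background.

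SpatialGlue should beat Seurat in the final table, probably clearly and on most or all metrics. That outcome is largely built into the design and cannot show that it is the better choice for users with low- to high-quality data. The benchmark should instead run fresh datasets across the whole grid, or a subset chosen without regard to the winner, and report the difference against count depth, dispersion and dropout. Recommendations can then say which method wins at which quality, with the selected setting labelled as SpatialGlue's most favourable case.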